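Read hastily, normal gene induction after two hours of blocked protein synthesis says that the gene needs no new protein. Yet some such transcripts are suppressed at one hour and then recover, probably through stress signals and missing repressors.

Similarly, normal heart-injury markers in a mouse that sickens days after dosing needn't mean an unharmed heart. They can surge and subside while it still looks healthy, probably because leakage stops and the blood clears. In both cases, delay removes the evidence.

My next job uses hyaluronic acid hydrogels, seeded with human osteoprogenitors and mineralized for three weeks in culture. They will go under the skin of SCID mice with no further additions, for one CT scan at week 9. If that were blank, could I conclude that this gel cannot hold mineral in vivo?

I too would be judging a whole history from its end, after turnover has had its chance. Mineral could pass unseen like the marker surge, and I'd reject a gel that works for weeks. I could only say that none was detectable at week 9.

In gelatin methacryloyl implants lacking BMP-2, limited evidence shows mineral visible in weeks 1–3 and resorbed after about week 5, cause uncertain. For my gel that is only a suspicion. I'll scan a pilot at baseline and weekly through week 5, which should reveal any decline, and set the endpoint before it. For a lasting target, I'll test BMP-2 added at implantation.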